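Patchy SiR-actin staining in living HeLa cells is easily read as a simple call for better dye loading. However, the stain can itself cause blebs, probably by stabilising actin filaments, and boosting it with verapamil can distort the cells further.

In a fission yeast polarity mutant, the actin reporter Lifeact-GFP can make cell shape more normal, probably by changing filament turnover, and so may conceal a supplement's benefit. One label harms and the other helps, but both take part in what they report.

**Exercise**

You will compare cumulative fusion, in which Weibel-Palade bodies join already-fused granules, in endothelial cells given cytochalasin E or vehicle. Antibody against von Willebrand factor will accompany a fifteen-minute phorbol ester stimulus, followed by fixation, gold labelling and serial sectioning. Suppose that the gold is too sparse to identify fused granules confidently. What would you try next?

**Solution**

This label also binds a working structure, so strengthening it risks changing the biology. The antibody holds cargo much as those probes hold actin, and cytochalasin, like verapamil, aggravates the disturbance. More antibody could give clearer pictures of fusion that you had provoked and would blame on actin loss.

Even the original protocol has this fault. Cytochalasin alone leaves granules open for minutes without increasing cumulative fusion. Combined with antibody, it increases it roughly fivefold, probably because trapped cargo stalls clathrin-mediated membrane retrieval.

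Move the antibody to after fixation, omit permeabilisation, and optimise its concentration and the 10 nm gold step there, where neither can affect fusion. Score the fraction of fused granules touching another in drug and vehicle dishes. Keep a live-antibody pair only to measure the interaction.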